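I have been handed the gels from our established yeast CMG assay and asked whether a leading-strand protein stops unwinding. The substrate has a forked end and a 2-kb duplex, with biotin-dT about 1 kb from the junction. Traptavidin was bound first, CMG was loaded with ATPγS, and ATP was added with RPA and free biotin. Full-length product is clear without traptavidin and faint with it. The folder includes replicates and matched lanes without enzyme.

Does it matter that traptavidin went on first? It would on a fork of a few dozen base pairs, where a protein close to the entry point can reduce CMG loading and imitate a stall. There I would load the helicase before adding the block. Here the biotin is a kilobase away, far beyond the reach of a protein a few nanometers wide. I have no reason to repeat the experiment in another order, and I can analyze these gels normally.

For each lane, I will subtract background and divide the fully unwound product by the total labeled DNA. I will then subtract the corresponding enzyme-free value and calculate inhibition as 1 − (corrected fraction with traptavidin / corrected fraction without it). Doing that separately for each replicate gives me a mean and spread.

If the reduction is consistent, I will report that the leading-strand protein impedes unwinding, as expected for the strand that CMG travels along. I will not call the faint remaining product bypass, since a few molecules may have lacked traptavidin.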